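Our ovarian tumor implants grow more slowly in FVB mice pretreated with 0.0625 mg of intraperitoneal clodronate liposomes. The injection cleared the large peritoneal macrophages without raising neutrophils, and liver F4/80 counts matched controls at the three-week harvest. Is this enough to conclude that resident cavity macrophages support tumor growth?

No. That dose can still eliminate most Kupffer cells within a day, and it appears to remove some macrophages from the omentum, where ovarian tumors often settle. Incoming monocytes restore liver counts, hiding the loss by harvest. Evidence across strains is limited, so examine both tissues against controls at 24 hours. Later, measure the TIM4-positive share of all Kupffer cells, since replacements start out negative. Attribute slower growth to depletion across tissues unless an independent test, such as returning purified cavity macrophages and tracking where they lodge, supports your narrower claim.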